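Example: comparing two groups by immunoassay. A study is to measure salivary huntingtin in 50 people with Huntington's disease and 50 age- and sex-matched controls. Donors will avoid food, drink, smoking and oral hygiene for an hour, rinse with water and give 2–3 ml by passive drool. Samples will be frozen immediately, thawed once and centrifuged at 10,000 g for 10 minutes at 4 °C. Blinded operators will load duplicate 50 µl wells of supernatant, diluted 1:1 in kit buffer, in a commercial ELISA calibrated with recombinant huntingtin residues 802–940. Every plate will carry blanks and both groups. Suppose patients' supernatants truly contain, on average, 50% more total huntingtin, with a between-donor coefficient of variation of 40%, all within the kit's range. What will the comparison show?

An ELISA converts antibody binding into concentration by comparison with a standard. Mucins and other salivary components could make huntingtin read differently from the recombinant fragment, but both groups supply the same fluid, identically cleared, diluted and plated, so a proportional bias cancels in their ratio. Erasing the difference would require recovery to be a third lower specifically in patients, which nothing here suggests.

With 50 donors per group, the standard error of the difference is roughly 10% of the control mean, making the effect about five standard errors. The comparison will almost certainly show significantly higher huntingtin in patients, around 1.5-fold (95% interval roughly 1.3–1.8), with individual values overlapping.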